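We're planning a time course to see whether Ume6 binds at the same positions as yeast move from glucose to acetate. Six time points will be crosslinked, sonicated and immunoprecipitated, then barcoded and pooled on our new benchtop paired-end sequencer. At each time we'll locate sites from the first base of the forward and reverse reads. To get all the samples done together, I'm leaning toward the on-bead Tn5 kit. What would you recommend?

Ligate adapters at every time point. With Ume6 in crosslinked, sonicated yeast chromatin, on-bead tagmentation places many 5′ ends on the wrong side of the site, giving poorer end resolution than ligation. The extra error in coordinates remains unsettled, but a different sequencer cannot restore the original fragment ends. Shear to 100–500 bp, immunoprecipitate and ligate, then shift each strand inward by half the distance between the strand peaks. Choose ChIP-exo 5.0 if you need to see movements of a few bases. Otherwise, compare the ligation summits across your time course.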